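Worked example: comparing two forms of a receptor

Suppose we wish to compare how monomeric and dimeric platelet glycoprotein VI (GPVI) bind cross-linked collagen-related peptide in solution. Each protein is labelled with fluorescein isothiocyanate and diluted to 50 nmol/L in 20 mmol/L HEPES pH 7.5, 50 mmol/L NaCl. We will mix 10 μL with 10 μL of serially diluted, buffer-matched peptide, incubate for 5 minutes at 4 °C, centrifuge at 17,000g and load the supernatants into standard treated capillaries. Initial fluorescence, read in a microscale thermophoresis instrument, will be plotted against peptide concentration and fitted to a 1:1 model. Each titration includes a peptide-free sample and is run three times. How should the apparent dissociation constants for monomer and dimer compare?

Cross-linked collagen-related peptide presents many GPVI-binding motifs. A monomer holds one site at a time, whereas a dimer can engage neighbouring sites and remain attached when one contact releases. Initial fluorescence can report this binding when complex formation changes the fluorescein's environment.

One concern is that centrifugation removes receptor bound to large peptide aggregates, making depletion resemble quenching. Soluble complexes should not sediment appreciably in a brief spin at 17,000g, so this requires much larger networks. Any such loss would also depend on binding and favour the dimer, altering the fitted values without readily reversing their order. Denaturing the supernatants in SDS would distinguish the two, since quenching disappears while depletion persists.

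The short, cold incubation could also leave the tighter interaction incompletely equilibrated. Centrifugation and loading add time, however, and any remaining lag is more likely to narrow the difference than erase it.

The dimer should therefore show the lower apparent dissociation constant, reflecting avidity. Both values are operational, because a heterogeneous, multivalent peptide is not a true 1:1 ligand, and the fit should allow for ligand depletion if the dimer's value approaches the final receptor concentration of 25 nmol/L.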